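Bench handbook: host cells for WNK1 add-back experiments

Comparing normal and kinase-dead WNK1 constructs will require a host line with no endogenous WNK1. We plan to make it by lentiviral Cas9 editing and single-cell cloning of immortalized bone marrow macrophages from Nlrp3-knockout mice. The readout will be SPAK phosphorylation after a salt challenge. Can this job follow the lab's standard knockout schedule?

The standard schedule applies. Wnk1 needs special planning in immortalized mouse bone marrow macrophages that retain NLRP3, ASC and caspase-1 together, because null clones cannot be recovered from them by the usual procedure. These cells come from Nlrp3-knockout animals, so they are already a suitable parent.

1. Save lysate and frozen vials of the unedited line. They provide the matching reference for later blots and salt challenges.
2. Introduce Cas9 and the Wnk1 guides, then enrich for transduced cells so that little effort is spent on unedited ones.
3. Grow out 18–36 single-cell clones. With nulls making up about one in five, this normally supplies several candidates.
4. Require both disrupted alleles on sequencing and an absent WNK1 band. Leftover endogenous kinase would blur the difference between the two constructs.
5. Retain more than one verified clone, so that a quirk of a single clone is not mistaken for an effect of WNK1.

Put the job on the normal schedule, and introduce the add-back constructs once the hosts are verified.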